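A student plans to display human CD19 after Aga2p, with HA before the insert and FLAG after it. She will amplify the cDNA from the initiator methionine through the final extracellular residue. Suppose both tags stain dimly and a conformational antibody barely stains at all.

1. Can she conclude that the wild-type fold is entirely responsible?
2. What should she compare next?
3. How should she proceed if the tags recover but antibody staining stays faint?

1. No. Her insert retains the native signal peptide and hydrophobic membrane-proximal stretch, which together depress both tags and virtually eliminate conformational binding. They probably hinder folding too.

2. She should test constructs with and without each segment, measuring both tags and antibody binding in three independent inductions. Removing both, leaving P20 to P278, works best.

3. That remaining weakness comes from CD19's own limited stability and folding. She should keep the trimmed construct, mutagenize it, and sort for conformational binding relative to display.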